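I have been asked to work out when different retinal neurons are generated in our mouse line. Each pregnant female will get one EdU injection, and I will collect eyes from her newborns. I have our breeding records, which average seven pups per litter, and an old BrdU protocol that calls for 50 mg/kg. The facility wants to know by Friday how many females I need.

Those seven pups come from mothers that never received EdU. It is more toxic than BrdU and can damage cells as they keep dividing, so copying the dose could cost me pups by birth. In rats, one injection above about 25 mg/kg can shrink litters, while 10 to 25 mg/kg has little effect and still labels neurons clearly. That evidence is limited and establishes no safe mouse dose, so I need a pilot.

I will try 10 and 25 mg/kg alongside vehicle controls, count live newborns, score lost litters as zero and inspect the retinas. I want the lowest dose I can read reliably. If the signal is faint, I will work on the click staining first.

The pilot will give me a treated mean m and a rough standard deviation s. For about 95% assurance of N pups, I then need the smallest number of pregnancies n with n × m − 1.645 × s × √n ≥ N. On Friday I will request only the pilot animals, because the main order depends on the dose.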